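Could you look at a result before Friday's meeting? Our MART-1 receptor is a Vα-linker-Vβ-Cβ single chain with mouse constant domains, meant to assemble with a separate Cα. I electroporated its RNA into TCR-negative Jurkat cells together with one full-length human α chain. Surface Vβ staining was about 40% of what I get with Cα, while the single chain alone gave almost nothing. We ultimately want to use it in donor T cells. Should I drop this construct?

Keep it for now. Almost any α rescues such a receptor when neither has another partner. Repeat with a nonparental, full-length β from another Vβ family, expecting staining to fall, possibly severalfold. Then add Cα too and check that cognate multimer binding survives.

Also make a CDR3α point mutant that, with Cα, reaches the surface but cannot bind multimer. If intact parental α restores binding, it has replaced the construct's Vα. Base rejection on restoration that persists with β and Cα present, exceeding the mutant-plus-Cα background by more than replicate variation.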